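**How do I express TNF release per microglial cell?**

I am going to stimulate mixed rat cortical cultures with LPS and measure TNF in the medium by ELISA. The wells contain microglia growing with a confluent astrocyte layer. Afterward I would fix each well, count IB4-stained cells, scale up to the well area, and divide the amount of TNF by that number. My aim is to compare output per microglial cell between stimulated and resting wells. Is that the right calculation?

**Best answer**

IB4 brightly labels only the round microglia in such cultures, so your denominator would omit the ramified ones. That inflates TNF per cell. If LPS rounds cells up, it also shrinks the missed share, making the inflation greater in resting wells and understating the fold increase.

Stain the fixed wells for Iba1 or CD11b, which label both shapes. Process all wells together, image random fields at fixed settings, and count every antibody-positive cell. Then calculate:

Microglia per well = mean count per field × well area ÷ field area.

TNF per microglial cell = TNF concentration × medium volume ÷ microglia per well.

This normalizes the output, although it does not show which cells secreted it.

To justify lectin-only counts later, you would need to co-stain resting and stimulated wells, score IB4 alone, and then reveal Iba1 to look for missed cells. The two must mark the same cells in both conditions. For this experiment, divide by the antibody total and report round IB4-bright cells as a separate measure.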